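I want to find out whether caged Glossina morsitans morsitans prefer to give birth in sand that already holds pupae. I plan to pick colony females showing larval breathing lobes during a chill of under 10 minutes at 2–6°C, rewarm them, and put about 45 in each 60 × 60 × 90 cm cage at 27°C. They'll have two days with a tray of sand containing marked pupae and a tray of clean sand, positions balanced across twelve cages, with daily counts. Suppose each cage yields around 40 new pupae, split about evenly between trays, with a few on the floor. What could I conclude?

Chilling and handling heavily pregnant females could cause abortions or hurried births, which would look like indifference. To hide a real preference, though, that would have to affect a large share of them, and you would expect many failed larvae or births scattered over the floor. Around 40 pupae from 45 females, nearly all in trays, suggests that they delivered viable larvae and still sought out suitable ground. A brief chill is routine in tsetse colonies, and I would not blame it for this result.

The other thing to weigh is that the clean tray stops being clean once a larva burrows into it. If a single newcomer were as attractive as the whole seeded batch, that could erase much of the contrast. However, the seeded tray starts ahead and gains new pupae too, so any attraction that grows with numbers should preserve its lead. Strong attraction to fresh larvae should instead make individual cages lopsided in one direction or the other. An even split within each cage fits neither pattern. Masking would need a cue that saturates almost immediately, which is possible but less likely than a weak or absent response. Look at the first day's counts separately, since they are the least affected.

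You could conclude that, under these cage conditions, females show no appreciable preference for sand already holding pupae. With about 480 births and balanced tray positions, the seeded tray's share would be pinned to roughly 45–55%, somewhat wider if cages vary, so a sustained preference of 60:40 or more would be hard to reconcile with your data. Keep the claim to the number and age of pupae you used and to this short-range choice, since it does not test attraction over field distances or a response to the very first occupant of a site.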